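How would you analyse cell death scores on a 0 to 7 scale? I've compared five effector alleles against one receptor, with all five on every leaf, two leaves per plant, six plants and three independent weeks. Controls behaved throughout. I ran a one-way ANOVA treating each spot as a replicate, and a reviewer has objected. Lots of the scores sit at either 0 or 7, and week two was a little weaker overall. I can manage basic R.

I'd use an ordinal mixed model. The reviewer has a point, because spots sharing a leaf or plant aren't independent, and scores piled at 0 and 7 fit ANOVA poorly.

With one row per spot, make score an ordered factor and the other columns factors, giving every plant and leaf a unique ID. Then use the ordinal package:

`fit <- clmm(score ~ allele + week + (1|plant) + (1|leaf), data = d)`

Week is fixed because three levels are too few to estimate a variance well, and it accounts for your weaker second week.

- Test the overall allele effect by fitting the model without allele and comparing the two with `anova()`.
- Get Tukey-adjusted comparisons from the emmeans package with `emmeans(fit, pairwise ~ allele)`.
- If fitting fails, merge the sparse middle scores or drop a random term whose variance is near zero.

An allele scoring all 0 or all 7 can produce enormous standard errors. In that case, average the two leaves for each allele and run a Friedman test with plant as the block, followed by paired Wilcoxon tests with Holm correction. That is also a defensible, simpler analysis in its own right.

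For the figure, show every score, coloured by week, and state the numbers of spots, plants and experiments in the legend.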